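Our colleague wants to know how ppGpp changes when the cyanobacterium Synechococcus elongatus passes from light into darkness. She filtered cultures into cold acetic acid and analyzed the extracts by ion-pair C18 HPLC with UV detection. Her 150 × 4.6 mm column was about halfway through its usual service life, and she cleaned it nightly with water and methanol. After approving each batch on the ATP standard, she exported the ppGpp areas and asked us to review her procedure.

Pass 20–30 mL of 50 mM EDTA, pH 8.0, through the column, and then rerun the saved extracts. Verify its pH tolerance beforehand. Precede the EDTA with 20 mL of 5% acetonitrile and chase it promptly with 30 mL more, because strong organic solvent would precipitate it. Only then use methanol and recondition with ion-pair eluent.

Her nightly cleaning does little to remove divalent metals, the likely reason that ppGpp peaks can divide into sharp and flat parts after a few dozen injections. The exported areas may therefore be low even though ATP passed.

Experience with this comes mainly from E. coli, and the timing could differ for cyanobacteria. She should begin with a wash every 20–25 injections, log the area, width and symmetry of a ppGpp standard every tenth run, and adjust accordingly.

She should also spike extracts at the lowest concentration she expects, since a restored column can still miss resting levels. If that addition cannot be measured, ppGpp needs its own strong anion-exchange run, as would pppGpp. ATP can stay on C18.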